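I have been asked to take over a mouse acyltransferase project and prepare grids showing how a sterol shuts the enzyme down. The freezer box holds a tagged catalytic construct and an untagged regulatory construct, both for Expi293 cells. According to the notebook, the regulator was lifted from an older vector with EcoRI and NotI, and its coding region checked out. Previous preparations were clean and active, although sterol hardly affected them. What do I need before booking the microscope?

I need proof that the regulator is whole. Its methionine 16 offers a second start, and inherited upstream bases might favor it, giving an unregulated complex that purifies normally. That mechanism is unproven, but removal is cheap. I will reclone without those bases, preserve residue two, and build a control starting at 16. The difference is 15 × 0.11, about 1.7 kDa, so I need a high-resolution gel showing one band above the control. I will also titrate sterol against both complexes and enzyme alone. If all three match, grids wait while I investigate the construct.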